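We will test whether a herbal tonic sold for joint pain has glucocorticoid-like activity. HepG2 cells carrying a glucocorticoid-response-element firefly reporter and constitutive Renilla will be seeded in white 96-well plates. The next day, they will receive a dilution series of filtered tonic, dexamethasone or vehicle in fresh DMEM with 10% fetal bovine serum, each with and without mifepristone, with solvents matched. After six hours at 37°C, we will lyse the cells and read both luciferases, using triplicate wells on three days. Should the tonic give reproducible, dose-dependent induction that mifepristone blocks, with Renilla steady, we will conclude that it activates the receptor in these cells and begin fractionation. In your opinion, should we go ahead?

A crude tonic can change luminescence without acting on a receptor, for example by harming cells or by inhibiting or stabilizing firefly luciferase. Steady Renilla argues against toxicity and general transcriptional effects, although it cannot exclude a firefly-specific artefact. The mifepristone arm covers that gap, because enzyme stabilization should persist when the receptor is blocked. Plant pigments would tend to reduce the signal, and are equally unlikely to produce antagonist-sensitive induction.

Mifepristone also blocks the progesterone receptor, which can recognize the same response element. However, HepG2 cells have functional glucocorticoid receptor and little progesterone or androgen receptor, so this ambiguity carries little weight here.

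Unstripped serum contributes some cortisol, but at 10% its concentration is roughly in the low nanomolar range or below, and it is the same in every well. Vehicle with and without mifepristone will reveal any resulting background. Liquorice constituents could in principle slow cortisol inactivation, but with little cortisol present, fresh medium and only six hours of exposure, that is unlikely to explain substantial induction. Serum binding might hide a weak constituent, which would limit a negative result without undermining the proposed positive conclusion. Dexamethasone will show whether the assay has a useful response range.

Joint-pain remedies are sometimes adulterated with synthetic corticosteroids. Such an ingredient would still produce real receptor activation, and the conclusion makes no claim about botanical origin or clinical benefit. Identifying the responsible substance, whether natural or added, is the purpose of fractionation.

The experiment should go ahead as planned. Reproducible, dose-dependent induction that mifepristone blocks, with steady Renilla, would support receptor activation in these cells with fairly high confidence, and the remaining risk of an artefact is small enough to justify fractionation.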